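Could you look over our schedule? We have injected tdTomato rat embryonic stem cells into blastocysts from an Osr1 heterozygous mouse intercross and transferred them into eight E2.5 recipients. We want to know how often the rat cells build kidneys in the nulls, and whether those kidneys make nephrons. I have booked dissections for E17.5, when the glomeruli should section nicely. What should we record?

Move the dissections to E13.5, eleven days after transfer. Rescue takes roughly 30–40% rat cells in the tail, and such embryos are not expected to survive beyond E14.5, probably because of heart defects. By E17.5 you could have lost every success. The deadline is approximate, so E14.5 is risky too.

Record viability, host genotype and kidney number for each embryo. Non-null chimeras occasionally lack kidneys, so anatomy cannot replace genotyping. Dissociate each tail and measure its tdTomato-positive percentage by flow cytometry, then plot kidney number against that value for each genotype.

The quoted threshold rests on few embryos. Bracket your own between the lowest chimerism in a null with kidneys and the highest in a null without them. On each side, report nulls with kidneys divided by live null chimeras. If none reaches about 30–40%, missing kidneys are inconclusive.

For nephrons, culture some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL. Confirm rat origin in others by species-specific RT-qPCR.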